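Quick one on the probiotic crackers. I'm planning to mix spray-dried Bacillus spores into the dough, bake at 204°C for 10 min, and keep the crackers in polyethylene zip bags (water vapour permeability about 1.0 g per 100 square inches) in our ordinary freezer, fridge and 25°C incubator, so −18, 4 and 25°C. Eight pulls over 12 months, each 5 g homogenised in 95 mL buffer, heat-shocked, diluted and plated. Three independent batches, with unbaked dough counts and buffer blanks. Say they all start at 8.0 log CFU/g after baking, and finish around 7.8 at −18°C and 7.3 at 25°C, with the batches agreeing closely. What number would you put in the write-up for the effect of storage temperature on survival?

Polyethylene slows water vapour but doesn't stop it. Assuming your rating is per day, even a fraction of that rate moves several grams over a few months, enough to shift a cracker's water activity substantially. The incubator and fridge samples will drift towards different humidities while the frozen ones change much more slowly. Spore survival can depend on water activity too, and all three batches would share that bias.

I'd therefore report 0.5 log more loss at 25°C than at −18°C (0.7 versus 0.2), but as a difference between storage conditions in these bags. To attribute it to temperature, use heat-sealed foil pouches and check water activity at each pull.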